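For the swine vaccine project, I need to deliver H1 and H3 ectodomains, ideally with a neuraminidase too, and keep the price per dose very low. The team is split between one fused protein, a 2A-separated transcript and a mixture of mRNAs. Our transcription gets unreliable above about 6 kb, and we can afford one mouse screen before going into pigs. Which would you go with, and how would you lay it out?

I would use three separate mRNAs in one lipid nanoparticle formulation. Each is about 2 kb, whereas a combined transcript approaches your limit. Fusing all three forces trimeric HA and tetrameric NA into one chain, and 2A designs risk incomplete separation and weaker downstream expression. A mixture needs more quality control, but simplifies strain updates and ratio changes.

1. Give each HA ectodomain a signal peptide and a C-terminal foldon. Keep NA full length, since its own anchor supports tetramer assembly. Match all three to your target herds' strains.
2. Use identical UTRs, cap 1 and an encoded tail of about 100 adenosines. Confirm expression in cells, then mix equal masses before encapsulation.
3. Screen groups of five or six mice with each mRNA alone at 1 µg, the mixture at 1 and 0.2 µg per component, a mixture with membrane-anchored HAs, and an irrelevant mRNA. Dose on days 0 and 21, and bleed on day 35.
4. Measure hemagglutination and neuraminidase inhibition, and increase any component whose titer drops in the mixture.

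If ectodomains are negotiable, anchored HAs may lower the dose, which largely determines price. I would choose 2A or fusion only if per-transcript manufacturing costs dominate, pairing the HAs and keeping NA separate. For a fusion, start with H3 then H1, joined by a foldon flanked by glycine-rich linkers. Position in the chain may affect titers, and the best order for swine strains is uncertain, so compare both responses with the mixture in your screen. Take two dose levels into seronegative pigs, because mouse doses scale poorly.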